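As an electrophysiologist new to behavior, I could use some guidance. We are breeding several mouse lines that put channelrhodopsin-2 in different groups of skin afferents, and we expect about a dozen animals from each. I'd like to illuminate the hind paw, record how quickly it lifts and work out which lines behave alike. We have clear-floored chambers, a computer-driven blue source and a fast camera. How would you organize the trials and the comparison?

Test every line with both brief pulses and slow ramps, and measure how much each mouse varies from trial to trial. Lines that look alike under pulses can differ sharply under ramps. With 15 s ramps through plexiglass, nociceptor-targeted NaV1.8-ChR2 mice withdraw early and consistently, while all-afferent Advillin-ChR2 mice withdraw much later on some trials. For other pairs, treat the ramp response as unknown until you have measured it.

1. Mount the light source, because a handheld fiber is far less steady. Set up automatic detection of paw lift, and choose peak intensity and trial spacing in a short pilot.

2. Acclimate each mouse, and start a trial only when its paw is stationary.

3. Find the 50% withdrawal threshold with five 100 ms pulses at each of five intensities. Then give three pulses at each step above threshold to describe how latency changes with intensity.

4. Give seven 15 s ramps per mouse, switching the light off at withdrawal. This is the step that a pulse-only comparison lacks. Gradual stimuli synchronize spikes less than abrupt ones, and ChR2 desensitizes in sustained light, so the ramp delivers a different neural input.

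5. Plot the cumulative latency distribution for each line under each waveform. Look for a long tail of late withdrawals.

6. Calculate each mouse's median latency and coefficient of variation, the standard deviation divided by the mean, separately for ramps and for each pulse intensity. A mouse that alternates between early and very late responses can have the same average as a steady one, but its coefficient will be much larger.

7. Compare lines using these per-mouse values. A dozen mice provide a dozen replicates, however many trials you run.

Report latency and within-animal variability together, and group lines as behaving alike only where both measures agree under pulses and under ramps.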